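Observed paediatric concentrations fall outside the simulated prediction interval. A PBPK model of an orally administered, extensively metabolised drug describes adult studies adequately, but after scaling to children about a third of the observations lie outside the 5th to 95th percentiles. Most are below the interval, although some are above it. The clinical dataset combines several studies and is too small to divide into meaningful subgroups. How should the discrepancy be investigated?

Start by checking that the simulations reproduce what each child actually received. About 10% of observations should fall outside this interval, and your pattern suggests both overpredicted exposure and underestimated variability. Pooling studies against one generic simulation can produce both.

Verify dose units, salt versus base, sampling times, plasma versus blood and handling of values below quantification. Then simulate each child with their own age, weight, dose, formulation and food state. Plot log observed-to-predicted ratios against age, time after dose and dose, coloured by study. This needs no subgroups, and shows whether a few children or one study account for most misses.

If the bias remains, underpredicted clearance is the next suspect. Ratios that fall with time support this, and an age trend points to ontogeny, so compare published profiles for the main enzymes and check protein binding. A constant downward shift suggests lower bioavailability, through formulation, incomplete dosing or first-pass metabolism. Errors confined to early samples suggest absorption rate. Paediatric IV or metabolite data, if available, help separate these.

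If the drug has extensive gut CYP3A4 metabolism, set and test intestinal ontogeny separately, since too little gut activity inflates exposure and, in Simcyp v20, switching the hepatic profile also switches the gut curve. The right curve is uncertain and may not carry across drugs, so check whether changing it reduces the bias and any age trend.

Address the spread last. PBPK intervals usually omit assay and timing error, so add realistic residual error, then consider genotype, illness and interacting drugs.

Test each change separately, keeping adult drug parameters fixed and leaving out one study at a time. If several explanations fit equally well, carry them all into the dose predictions and report the range.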